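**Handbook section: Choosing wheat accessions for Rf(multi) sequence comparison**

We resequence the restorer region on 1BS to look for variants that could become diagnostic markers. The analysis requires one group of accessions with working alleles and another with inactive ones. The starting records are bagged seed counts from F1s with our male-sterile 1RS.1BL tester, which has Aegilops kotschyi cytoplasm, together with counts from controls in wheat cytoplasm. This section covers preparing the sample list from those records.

1. **Backcross every sterile or nearly sterile F1 before assigning its parent to the inactive group.** Such a parent may restore normally in the next generation with no change in 1BS dose. Grouping by F1 counts can therefore put working alleles on both sides of the comparison and make a good marker appear useless. Apply this rule even when the wheat-cytoplasm control is fertile, because that control says nothing about which chromosome is responsible.

2. **Use the F1 as seed parent and the 1RS.1BL maintainer as pollen parent.** The progeny then keep the sterilizing cytoplasm, and their only intact 1BS is the one you intend to sequence. Do not use F2 ratios instead. Pollen lacking the restorer is transmitted poorly, so sterile segregants can be scarce.

3. **Identify 1B + 1RS.1BL seedlings by markers or banding.** Transmission through the egg is normal, so sow about twice the number you need. The other seedlings lack the accession's 1BS and cannot test it.

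4. **Bag heads before flowering and log seeds per spikelet by plant.** Include a known single-dose restorer as the benchmark, the sterile tester to reveal stray pollen, and wheat-cytoplasm plants to reveal poor growing conditions.

5. **Assign accessions that match the single-dose benchmark to the working group.** Expect about 2 seeds per spikelet, compared with about 3 at full fertility. Recovery is the likeliest result, so book the sequencing only when you know how many inactive candidates remain.

6. **Require further backcrosses and a second tester for the inactive group.** The same chromosome can restore in one background and fail in another. List unfinished cases as unresolved and exclude them from the comparison.

7. **Record the tester and generation with every assignment.** The F1 effect has no established cause and has had little replication, so these records are our own check on it. Anyone planning a particular hybrid must still test that combination directly.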